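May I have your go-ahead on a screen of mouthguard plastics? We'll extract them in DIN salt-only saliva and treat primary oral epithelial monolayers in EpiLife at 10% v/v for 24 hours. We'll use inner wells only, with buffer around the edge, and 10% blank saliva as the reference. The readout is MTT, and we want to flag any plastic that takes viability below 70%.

Most people would ask about evaporation at the plate's edge, but your layout covers that. I paused instead over your reference wells, which receive something other than plain medium. If a control does the same damage as a test material, the difference understates the harm. In fibroblasts, for instance, the "inactive" analogue CLR03 can reduce viability and make its active partner's inhibition seem slight.

Your saliva isn't inert either. At 5–20% it can raise IL-8 as much as 15-fold in these monolayers, which is why cytokine work needs a blank titration first.

To hide toxicity, however, it would have to depress the MTT signal. With your cells, medium, percentage and exposure time, that stays near 100%, and MTT is all you're measuring. Run the screen as written, express each extract as a percentage of the matched blank, and flag those below 70% as cytotoxic.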